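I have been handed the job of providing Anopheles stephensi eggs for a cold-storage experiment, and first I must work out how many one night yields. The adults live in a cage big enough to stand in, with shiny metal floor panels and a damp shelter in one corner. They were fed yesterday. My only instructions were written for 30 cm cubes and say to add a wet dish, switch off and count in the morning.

In a little cube, a female can hardly miss the dish. Here it will be a speck on a floor that may look like water. Anopheles gambiae often lay on such floors in darkness, so I cannot assume that switching everything off is harmless.

What I need most is a weak lamp shining on the dish right through the night. Tomorrow, before dusk, I will put filter paper on a wet sponge in a 16 cm dish beside the shelter. I will angle a cool lamp so that it barely picks out the paper and spares the panels. The room lights can stay on schedule, but I must find an untimed outlet.

I am borrowing a lightly evidenced practice from another species, so I need my own check. I will vary the brightness between similar collections and leave some dark. I will also wipe and mark floor patches, count them each morning and extrapolate by area. My score is dish eggs over dish plus floor eggs, and I want the faintest setting that scores high. Failing that, I will try covering the panels with something matte.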